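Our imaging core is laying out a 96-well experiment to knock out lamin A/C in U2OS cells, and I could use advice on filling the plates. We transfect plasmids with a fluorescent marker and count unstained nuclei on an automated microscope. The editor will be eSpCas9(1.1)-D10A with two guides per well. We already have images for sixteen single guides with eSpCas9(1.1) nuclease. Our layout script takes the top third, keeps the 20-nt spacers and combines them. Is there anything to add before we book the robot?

Remove both filters from the script, because either could delete your best well before you image it. Nuclease images report cutting by HNH and RuvC together, whereas your editor uses HNH alone at two sites. Whether for that reason or because a strong partner carries a weaker one, poor nuclease guides can perform well in D10A pairs. That includes lengthened and shortened spacers, and it applies whichever instrument counts the cells.

First, fix the nickase for the whole screen. Your eSpCas9(1.1)-D10A is a good starting point, as the HF1, evoCas9 and xCas9 nickases tend to be weaker.

Second, have the script enumerate all opposite-strand pairs with outward-facing PAMs within about 100 bp, drawing on all sixteen guides. Aim for several partners each.

Third, run that layout with the nickase in three independent transfections. Reserve wells for a non-targeting control and for each guide alone, and equalize total DNA. The single-guide wells should be nearly unedited even for good guides, so treat them only as controls.

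Fourth, image the marker around day 3, passage as needed, and stain for lamin around day 10. Subtract the non-targeting fraction of negative nuclei from each well's fraction, then divide by that well's transfected fraction.

Fifth, sort pairs by this score and use the spread between replicates to recognize ties. A guide leaves the list only when all of its combinations are clearly inferior.

Finally, rerun the top pairs and sequence across both nick sites, where you should mostly find deletions. Keep the strongest pair that repeats, preferring fewer predicted off-targets in a tie. Should the whole plate disappoint, compare ordinary or Sniper D10A before ordering new spacers.

Nobody can promise how many weak guides will recover, since the evidence covers only a few targets. Two inactive guides may remain inactive, and a mismatched 5′ G may behave differently from a matched one. Your plates will answer both questions for this locus.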